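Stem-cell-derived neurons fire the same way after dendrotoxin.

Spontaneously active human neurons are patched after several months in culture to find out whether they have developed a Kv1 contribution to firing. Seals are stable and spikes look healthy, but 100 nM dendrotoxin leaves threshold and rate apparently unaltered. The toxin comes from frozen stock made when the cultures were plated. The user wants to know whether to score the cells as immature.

A missing response can come from the reagent, because dendrotoxin solutions may weaken after only weeks in the freezer, even if made as directed. Patching further coverslips with that stock repeats the same error.

Check the batch first. Look up when it was dissolved. Beyond about four weeks, either repeat with newly dissolved toxin or confirm activity on a known responder using the same perfusion lines. An increase in spontaneous inhibitory currents in Purkinje cells is suitable. The age limit is a loosely supported precaution, and older stock that passes this check is usable.

Check the measurement next. The threshold drop in cerebellar nuclear neurons is only around 1.5 to 4 mV, and yours may also be small. Block fast synaptic transmission and inject steady current until the voltage between spikes matches baseline, so that sodium channel inactivation does not obscure the change. Compare averages of 50 or more peak-aligned spikes at 10 V/s.

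Score the Kv1 contribution as small only when activity is confirmed and the confidence interval excludes a meaningful effect. Otherwise, mark it as undetermined.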